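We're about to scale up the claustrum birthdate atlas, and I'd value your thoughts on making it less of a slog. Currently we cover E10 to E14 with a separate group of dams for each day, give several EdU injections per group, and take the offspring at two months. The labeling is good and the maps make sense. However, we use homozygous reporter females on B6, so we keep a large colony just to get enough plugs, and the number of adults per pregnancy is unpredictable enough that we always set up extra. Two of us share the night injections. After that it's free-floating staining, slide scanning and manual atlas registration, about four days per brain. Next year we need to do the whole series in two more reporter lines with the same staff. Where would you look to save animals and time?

I'd look first at the breeding, because you probably don't need homozygous reporter mothers.

1. Cross homozygous reporter males to bought-in CD-1 females. Every pup carries the reporter, litters are larger, mothering is more reliable, and you only maintain studs. Check that one copy is bright enough and that birthdates match your existing maps. If background matters, buy B6 females.

2. Record stillbirths and abandonment by injection day. Four-hourly EdU can cost whole litters, and tolerance seems to vary with stage. Where losses are heavy, try four 15 mg/kg injections six hours apart, a starting point for CD-1 dams at E11.5 to E12.5, then check labeling.

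3. Weigh females at plug and again before dosing. A gain of about 2 g by E8 to E10 usually indicates pregnancy, so you avoid injecting empty females.

4. If litters tolerate the extra injections, pair EdU and BrdU on different days in each pregnancy, reducing five groups to three. Use an antibody that doesn't cross-react, such as MoBU-1, and confirm the reporter survives denaturation.

5. Pilot daytime-only injections at one age. They may be enough for relative birthdate curves, but keep nights if you need near-complete labeling. Shifting the breeding room's light cycle may also help.

6. Automate with ABBA and QuPath, or DeepSlice followed by manual correction. Process every fourth to sixth section through the claustrum, checking its boundaries with a marker such as Nurr1.

7. Collect at P21 to P28 if reporter expression is mature by then.

Spread your sampling across at least three litters per age, since extra littermates add little. I'd validate the new cross at E12 and check pup survival at each age before committing both lines.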